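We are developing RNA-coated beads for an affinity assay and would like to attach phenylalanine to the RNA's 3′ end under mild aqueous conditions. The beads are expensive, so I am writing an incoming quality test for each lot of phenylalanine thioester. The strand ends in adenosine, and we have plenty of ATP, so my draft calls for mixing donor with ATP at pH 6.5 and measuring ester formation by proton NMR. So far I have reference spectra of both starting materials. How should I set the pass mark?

Base the test on adenosine itself. With ATP, even a good lot may give so little ester that you cannot tell it from a bad one. Substituting ADP or AMP will not solve this, since all three react much less readily than the nucleoside. The adenosine on your beads is joined by a singly charged phosphodiester, which leaves its reactivity similar to that of free adenosine. The greater charge on the nucleotides probably makes their diols harder to deprotonate.

Start by dissolving unprotected adenosine at 20 mM in 0.5–1 M MES, going down to 2 mM if necessary. Add thioester to 200 mM, confirm that the pH is 6.5 and hold at room temperature. Specify the free-amine donor when ordering, because an N-acylated one will not work.

Record spectra through at least one full day. From the H1′ region, calculate (2′-ester + 3′-ester + bis-ester) divided by all adenosine species. Simple alanine thioesters give around 20–25%, but you must establish your own value for phenylalanine.

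While validating the test, run the 2′-deoxy and 2′,3′-dideoxy analogues. They should hardly react, showing that the free 5′-hydroxyl adds little to the result. Run AMP and your ATP in parallel too. The phosphate penalty has not been consistent across laboratories, so confirm it before fixing the specification.

Next, connect the test to RNA performance. Treat a labelled, soluble version of your strand after annealing it to its complement, which limits unwanted acylation along the backbone. Measure charging on a chilled denaturing gel near pH 5. The same duplex with a 3′-phosphate on the labelled strand should show next to nothing. Verify loading on a small portion of beads as well, since a solution test does not capture surface effects.

Finally, take a lot that loads the beads adequately and repeat the adenosine test at a fixed concentration and time. Set the pass mark from its mean yield and normal variation.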